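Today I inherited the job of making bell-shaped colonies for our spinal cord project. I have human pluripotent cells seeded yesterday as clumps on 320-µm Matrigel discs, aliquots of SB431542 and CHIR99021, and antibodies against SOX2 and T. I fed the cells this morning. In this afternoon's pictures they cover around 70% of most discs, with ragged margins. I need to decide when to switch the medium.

I am tempted to let those margins fill in, but confluent discs mostly turn into domes. I need at least about half coverage with some matrix still bare, and I have that now. I will start 10 µM SB431542 and 3 µM CHIR99021 today and renew them daily for three days. My antibodies would not expose a late start, since domes usually have central SOX2 and peripheral T too. I will therefore judge success from confocal side views, looking for a localized protrusion above a flat base.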